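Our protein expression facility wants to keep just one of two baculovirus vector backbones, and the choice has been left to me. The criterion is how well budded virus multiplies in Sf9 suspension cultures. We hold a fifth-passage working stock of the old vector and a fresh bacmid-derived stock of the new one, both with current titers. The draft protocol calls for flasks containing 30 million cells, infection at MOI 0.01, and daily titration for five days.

These curves arise from successive rounds of infection, seeded by everything in the inoculum. Passaged baculovirus often includes deletion mutants that multiply at the expense of complete virus when both enter one cell. The titer overlooks them, so at 0.01 I might discard a good backbone because its stock has deteriorated.

Initial coinfection becomes rarer with dilution. I will therefore base the decision on MOI 0.001 and run 0.01 and 0.1 alongside it. That takes 30,000, 300,000 and 3 million infectious units, with three flasks per vector and dose, all split from one culture.

After confirming that every flask became infected, I will fit log titers with repeated measures and ask whether the vector gap depends on dose. Consistently slower growth before the plateau counts against the old backbone. Equal growth at 0.001 with depressed peaks above it probably reflects our bottle. In that case, I will measure genomes per infectious unit and retry the outer doses with plaque-purified material.

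The 0.001 starting point comes from limited influenza evidence, so this series has to justify it in insect cells.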